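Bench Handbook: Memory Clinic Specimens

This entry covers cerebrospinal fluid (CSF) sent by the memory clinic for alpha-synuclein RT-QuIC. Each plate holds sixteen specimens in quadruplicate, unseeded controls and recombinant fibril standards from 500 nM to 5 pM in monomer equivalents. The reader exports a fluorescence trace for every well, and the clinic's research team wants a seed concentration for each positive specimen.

Make standards on the day, in seed-negative CSF, from a single-use aliquot of concentrated stock.

1. Never substitute frozen water dilutions. One liquid-nitrogen freeze and thaw can markedly shorten their lags, and five shorten them further, making specimens read low. Weak standards shift most, so no single offset repairs the curve. CSF dilutions show no obvious shift.
2. Log the diluent, and record freezing before and after dilution separately, because together they decide whether a curve is usable.
3. Spike an identical dose into several donors' negative CSF and into water. CSF can hasten or inhibit seeding depending on the laboratory, and donors can differ by hours.
4. Score lag blind as the last baseline reading, confirming that controls stay flat. Fit lag = a − b × log10(concentration) over the straight region, then calculate concentration = 10^((a − lag)/b). Label results approximate, since donors vary.
5. Check both diluents after zero, one and five cycles, with replicate wells in three independent runs. The freezing evidence comes from one laboratory and may not apply to our fibrils or to patient seeds.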